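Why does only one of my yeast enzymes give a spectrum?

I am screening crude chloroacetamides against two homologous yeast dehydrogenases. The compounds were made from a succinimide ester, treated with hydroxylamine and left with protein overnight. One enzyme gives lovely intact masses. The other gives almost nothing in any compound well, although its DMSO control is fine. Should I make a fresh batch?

Best answer: Suspect the hydroxylamine before remaking protein. It can abolish one protein's MS signal while sparing a close homologue. Incubate each enzyme under assay conditions with DMSO, hydroxylamine alone, and quenched and unquenched amine-free reactions, then compare absolute intensities. If hydroxylamine is responsible, screen that enzyme unquenched, provided its unquenched blank stays mostly unmodified. Otherwise, cut the ester or purify. Because leftover ester can acylate protein, include reagent-only wells, reject compounds that add more than once and confirm hits with purified material. Don't infer selectivity by comparing quenched and unquenched screens.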